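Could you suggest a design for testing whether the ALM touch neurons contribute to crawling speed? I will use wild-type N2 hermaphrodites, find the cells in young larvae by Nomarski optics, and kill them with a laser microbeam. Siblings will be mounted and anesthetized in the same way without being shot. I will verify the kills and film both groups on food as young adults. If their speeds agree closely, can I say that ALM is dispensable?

Yes. Sibling controls become suspect when they carry miniSOG in touch neurons, since such worms can be slow even in darkness. That is known from one strain and varies between labs, which is why miniSOG users check their dark carriers. Your animals are plain wild type, with no photosensitizer, array or transgenic background, so mock-operated siblings are the right control.

Track the two groups side by side and estimate the speed difference, allowing for plate effects. If the interval is tight around zero, report that ALM is dispensable for normal crawling speed under your conditions.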